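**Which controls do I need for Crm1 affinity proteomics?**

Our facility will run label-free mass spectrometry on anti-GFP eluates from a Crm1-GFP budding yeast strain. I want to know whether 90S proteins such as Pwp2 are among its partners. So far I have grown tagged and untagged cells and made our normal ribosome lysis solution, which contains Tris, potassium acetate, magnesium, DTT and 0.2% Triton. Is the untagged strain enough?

**Best answer**

Keep that control, but change the lysis solution first. Although it works for assembly factors, it can deliver plenty of Crm1 stripped of its pre-ribosomes. A mass spectrometer will miss those partners just as a blot would.

Lyse directly in 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM sodium vanadate, with protease inhibitors and 0.5% NP-40 Alternative. Dilute the cleared lysate to 0.2% detergent, bind for two hours at 4°C, and wash four times at 0.2%. Ask the facility about detergent removal. There is no need to supply Ran.

Use all the ingredients, since the decisive difference is unknown. The evidence is sparse and qualitative, so a pilot comparing the complete buffers is worthwhile.

Your positive controls are pre-40S and pre-60S factors, which mark known Crm1 cargoes. Unless they are enriched, missing 90S proteins are uninformative. Confirm a 90S hit by purifying Pwp2 from the 80–90S fractions of a magnesium-containing sucrose gradient and blotting for Crm1, with light fractions as the control.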